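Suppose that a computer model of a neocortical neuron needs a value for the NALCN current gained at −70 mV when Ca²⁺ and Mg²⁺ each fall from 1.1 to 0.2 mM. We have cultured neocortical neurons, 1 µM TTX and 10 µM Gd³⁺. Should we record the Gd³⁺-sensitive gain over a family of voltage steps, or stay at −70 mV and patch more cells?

Both options define a channel by what a blocker removes. Whenever a blocker also alters a second process, the subtraction reports both changes, and opposite changes cancel. Lake ecologists meet this with BES, which inhibits methane-producing microbes but can stimulate other methane production, possibly by photosynthetic bacteria, making its targets seem unimportant.

In neocortical neurons, low divalents probably recruit a voltage-dependent outward current that Gd³⁺ blocks along with inward NALCN current. Their sum at rest would give the model too little sodium leak, and more cells would only make the wrong value more precise.

Choose the steps, because the outward current appears minimal near −100 mV. In TTX, apply 50 ms steps from −100 to −50 mV without leak subtraction, in both solutions, with and without Gd³⁺. At each voltage, calculate D, the low-minus-normal current without Gd³⁺ less that with it. Confirm that D/V levels off at the most negative steps, then scale by driving force. With reversal at 0 mV, a D of −20 pA at −100 mV would give −14 pA at rest.

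This assumes constant conductance, whereas NALCN in cell lines can lose conductance with hyperpolarization. Enter the value as a rough estimate, and run the model with larger values as well as smaller ones.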